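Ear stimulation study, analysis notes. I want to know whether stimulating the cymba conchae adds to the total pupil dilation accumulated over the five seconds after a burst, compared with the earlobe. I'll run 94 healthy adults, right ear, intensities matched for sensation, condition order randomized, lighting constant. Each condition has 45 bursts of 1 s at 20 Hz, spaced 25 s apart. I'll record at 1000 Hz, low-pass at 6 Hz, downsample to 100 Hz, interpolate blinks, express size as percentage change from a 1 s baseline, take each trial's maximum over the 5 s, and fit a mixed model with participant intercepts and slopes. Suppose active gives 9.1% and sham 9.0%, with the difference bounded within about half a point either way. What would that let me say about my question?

Let's follow the pupil through one trial. The burst arrives, the person feels it, and after a few hundred milliseconds the pupil begins widening. It peaks at roughly one to two seconds and then relaxes over the rest of our window. Because we matched sensation, that early orienting response could be much the same at both sites. Any additional vagal drive might raise the peak, but it could just as well slow the recovery.

Our question concerns the area under that whole curve, while our analysis keeps only its highest point. Could the two disagree enough to matter? Suppose both conditions peak at 9%, and sham averages 4% across five seconds, giving 20 percent-seconds. If active stays just two points higher during the last three seconds, it gains 6 percent-seconds, or 30%, with no change in peak. Those numbers are illustrative, but the shape is physiologically ordinary. Peak would stand in for area only if the response shapes matched, and we haven't established that.

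Meanwhile, the pupil is also drifting spontaneously. Taking each trial's maximum picks up those upward swings, so part of our 9% is fluctuation, which can blunt a real difference. The 25 s spacing should allow recovery, and the 6 Hz filter preserves these slow responses, so the information we need is still in the recordings.

We can therefore say that mean single-trial peak dilation is the same at both sites to within about half a percentage point. We cannot yet say whether cymba stimulation adds to total dilation. To answer that, we should integrate the signed, baseline-corrected trace from 0 to 5 s for every trial, fit the same mixed model, and report the difference and its interval in percent-seconds, alongside the average time courses. Only a narrow interval around zero on that measure would support no meaningful addition.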